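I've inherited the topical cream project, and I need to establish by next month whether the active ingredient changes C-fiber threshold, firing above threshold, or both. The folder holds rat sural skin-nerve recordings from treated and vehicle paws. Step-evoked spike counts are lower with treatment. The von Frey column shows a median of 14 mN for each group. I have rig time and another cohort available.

I can't read those matching medians as equal thresholds. Our preceding filament is 8 mN, so a move from 9 to 13 would disappear.

I need the force at each fiber's first spike during a continuous, feedback-controlled ramp. I'll target the most sensitive spot, pilot 10 mN per second up to 100 mN, and then lock the rate and tip. I'll call threshold spared only if the confidence interval on the difference excludes a meaningful rise. Since ramps are only indirectly shown to be more sensitive, I'll also try filaments on those fibers.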